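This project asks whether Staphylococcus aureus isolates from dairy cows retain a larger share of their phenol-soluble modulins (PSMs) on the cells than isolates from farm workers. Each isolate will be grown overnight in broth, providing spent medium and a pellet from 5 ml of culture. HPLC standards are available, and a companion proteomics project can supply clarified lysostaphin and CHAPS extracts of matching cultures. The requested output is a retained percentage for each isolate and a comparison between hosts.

Sample choice: Retention will be calculated from washes of intact cells. The proteomics extracts will be excluded because lysis before CHAPS extraction reduces PSM recovery, possibly through adsorption to released proteins or lipids. Using them would understate retention. The loss has not been characterized across strains, so we cannot assume that it cancels between groups.

Measurement: Each pellet will be vortexed for 10 minutes in 300 µl of 6 M guanidine hydrochloride and centrifuged at 20,000g for 5 minutes. We will dry the supernatant, extract it with 1 ml of 40% acetonitrile and centrifuge again. We will then dry 800 µl, redissolve it in 300 µl of water, clarify it and inject 100 µl. Calibrated mass divided by 1.33 ml gives surface PSM per milliliter of culture. At equal cell equivalents, washes must show fewer SDS-PAGE bands than lysates.

Analysis: Medium will be assayed separately and expressed in the same units. The retained percentage will be 100 × surface / (surface + medium), compared between hosts with the isolate as the unit of analysis. This describes the surface share of recovered PSM. We will report no total cellular or intracellular estimate.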